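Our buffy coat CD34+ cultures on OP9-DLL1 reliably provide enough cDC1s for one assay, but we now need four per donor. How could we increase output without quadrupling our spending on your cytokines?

I'd try plating the CD34+ cells directly on irradiated human bone marrow mesenchymal stromal cells (16 Gy) mixed 3:1 with OP9-DLL1 (30 Gy), using 1,000 progenitors on 3,000 feeders per round-bottom 96-well. The human stroma can support several-fold more growth without extra cytokine, whereas buffy coat progenitors may fail to pre-expand in cytokines alone. Labs' results vary and your cultures already work, so compare cDC1s per input cell against your current feeders before switching.

Also test these on two donors:

- Compare FLT3L at 25, 50 and 100 ng/mL, scoring cDC1s per unit cost.
- Replace only half the medium weekly.
- If you can't get human stroma, mix OP9-DLL1 with plain OP9, about 1:3, since less Notch signalling can improve growth.

Miniaturising the assays may save most, if 5,000 to 10,000 cells per well will do. If they needn't run together, freeze progenitors in batches, and ask for bulk pricing on a single cytokine lot.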